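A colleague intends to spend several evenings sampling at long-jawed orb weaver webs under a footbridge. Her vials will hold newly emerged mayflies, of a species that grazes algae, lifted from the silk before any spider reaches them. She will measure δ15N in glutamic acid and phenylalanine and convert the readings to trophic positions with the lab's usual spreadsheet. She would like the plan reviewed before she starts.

The usual calculation suits this plan. Trouble arises when the tissue comes from the streamside spiders themselves, which appear to widen the gap between these amino acids much less than other consumers and so probably score too low. Her samples are untouched algal grazers, and landing in a web adds no feeding step. A spider correction would wrongly lift them by three quarters of a level.

She should go ahead with TP = 1 + (δ15N_Glx − δ15N_Phe − β) / 7.64, taking the producer difference β as 3.4‰ for a wholly algal diet.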